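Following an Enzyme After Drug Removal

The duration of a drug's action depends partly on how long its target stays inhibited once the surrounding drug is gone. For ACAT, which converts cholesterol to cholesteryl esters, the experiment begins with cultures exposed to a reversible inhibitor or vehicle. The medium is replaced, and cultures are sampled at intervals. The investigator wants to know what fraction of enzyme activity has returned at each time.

The customary readout, pulsing intact cells with labeled oleate, exaggerates recovery. Inhibition rapidly enriches the enzyme's surroundings in cholesterol, which fuels above-control esterification after washout. Normalizing to total cholesterol misses this local change.

Substrate must therefore be equalized. Lyse the cells in detergent, reconstitute the lysate in mixed micelles with a fixed excess of cholesterol, and measure ester formation from labeled oleoyl-CoA. Percent recovery is 100 times treated activity divided by time-matched vehicle activity, both per milligram of protein. Earlier inhibition can remain detectable despite detergent and dilution, which should be confirmed for each drug in cells harvested without washout.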